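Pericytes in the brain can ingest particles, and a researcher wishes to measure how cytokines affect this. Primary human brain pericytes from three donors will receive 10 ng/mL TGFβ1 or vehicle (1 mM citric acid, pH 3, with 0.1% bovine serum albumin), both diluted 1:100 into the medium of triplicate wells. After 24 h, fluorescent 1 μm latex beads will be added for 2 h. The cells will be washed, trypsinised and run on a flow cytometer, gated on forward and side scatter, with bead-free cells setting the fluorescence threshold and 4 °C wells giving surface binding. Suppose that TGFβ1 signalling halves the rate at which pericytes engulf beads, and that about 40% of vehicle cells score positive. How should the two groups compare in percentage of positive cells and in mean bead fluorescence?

Flow cytometry gives two related measures. Mean fluorescence above background tracks the average number of beads per cell, while the percentage positive records how many cells have at least one, since a single 1 μm bead is normally bright enough to cross the threshold.

Could TGFβ1 also lower uptake by injuring the cells? That would require substantial damage within about a day, and 10 ng/mL is an ordinary signalling dose for pericytes, which typically respond by changing their matrix production, contractility and growth. The vehicle contributes only 10 μM citric acid to buffered medium and is the same in both groups. Washing and scatter gating also remove most dead cells and debris, and uptake is measured per cell, so a modest difference in cell number would matter little. Poor health is unlikely to alter the comparison.

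For the size of the effect, assume that uptake is roughly steady over the 2 h and that the 40% represents engulfment after allowing for surface binding in the 4 °C wells. If beads are taken up independently, the fraction of cells with none is e^(−m), where m is the mean number per cell. With 60% negative, m is about 0.51. Halving the rate gives about 0.26, so the positive fraction becomes 1 − e^(−0.26), or about 23%. If some cells are much more avid than others, the percentage will fall somewhat less. The mean among positive cells alone will change little, from about 1.3 to 1.1 beads in this simple model, so the whole population is the right basis for comparing means.

TGFβ1 should therefore reduce the positive cells from about 40% to roughly 23%, and approximately halve the mean bead fluorescence of the whole population once autofluorescence and surface binding are subtracted.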